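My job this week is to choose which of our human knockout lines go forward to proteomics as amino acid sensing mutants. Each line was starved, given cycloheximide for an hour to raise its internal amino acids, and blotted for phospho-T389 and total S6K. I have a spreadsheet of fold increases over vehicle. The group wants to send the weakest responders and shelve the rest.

Every fold increase here was produced with cycloheximide, which also cuts off the supply of NPRL2, a component of the mTORC1 brake GATOR1. A weak responder might simply degrade NPRL2 slowly and sense amino acids normally. That is unproven, and the half-life of about 15 minutes applies to overexpressed, tagged protein, so I would have to track native NPRL2 in each line to interpret this spreadsheet. Before choosing, I'll starve each line for 50 minutes, refeed amino acids directly for 10, and rank phospho-T389/total S6K relative to its mock control.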